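Caught by a labelling antibody, the clotting protein von Willebrand factor sticks where it leaves an endothelial cell. Add an actin-disrupting drug, and secretory granules increasingly fuse with those already at the surface, probably because membrane recovery stalls. Neither reagent does much alone. What looks like a drug effect is partly the work of the label.

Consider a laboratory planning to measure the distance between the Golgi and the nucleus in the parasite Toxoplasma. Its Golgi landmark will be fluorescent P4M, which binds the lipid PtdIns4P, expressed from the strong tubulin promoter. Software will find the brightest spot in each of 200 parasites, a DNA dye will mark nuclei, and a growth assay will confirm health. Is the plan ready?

This landmark, too, fastens onto something with a job to do, and interfering with that job can produce the very thing that gets recorded. For the antibody, read P4M, and for the trapped protein, read a lipid involved in secretion. If material backs up and glows, the software will faithfully measure the distance to the wrong object.

In Toxoplasma, no second reagent is needed. Abundant P4M often creates a bright spot near the Golgi, probably by monopolising the lipid. It consists of unusually small vesicles loaded with cargo meant for secretory dense granules, and affected parasites pass a growth test. The laboratory should switch to a dim, weaker probe such as GOLPH3 and confirm its position against the trans-Golgi marker TgSORTLR. Before measuring distances, it should check that staining for the cargo GRA3 matches that in probe-free parasites.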